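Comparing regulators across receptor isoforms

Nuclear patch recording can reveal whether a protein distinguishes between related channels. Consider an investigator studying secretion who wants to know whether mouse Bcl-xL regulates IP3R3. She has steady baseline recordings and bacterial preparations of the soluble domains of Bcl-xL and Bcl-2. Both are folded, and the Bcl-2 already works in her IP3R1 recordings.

Her primary reagent should be full-length Bcl-xL. Removing the membrane anchor can leave this protein folded and more stable, yet inactive at working concentrations, even where Bcl-2 tolerates the equivalent deletion. She should first exclude tail clipping by intact mass spectrometry. She should then verify that 8–500 nM protein progressively blocks dye leakage from liposomes exposed to 100 nM Bax and 20 nM Bim. Only then is a negative recording informative. An anchor requirement is not established for IP3R3, so she should test both forms against vehicle at submaximal IP3.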